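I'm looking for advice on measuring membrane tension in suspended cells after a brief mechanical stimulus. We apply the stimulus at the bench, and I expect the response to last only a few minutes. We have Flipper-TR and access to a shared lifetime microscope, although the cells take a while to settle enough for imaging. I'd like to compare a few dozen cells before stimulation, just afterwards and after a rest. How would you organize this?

I would stain first, stimulate second, and fix at the moments you care about. Working live, you would be watching cells that had largely relaxed while settling. People often dismiss fixation for a reversible lipid probe, yet stretched cells can still show longer lifetimes after paraformaldehyde. What matters most is getting the fixative in before they recover.

1. Give the living suspension 40 minutes in 1 µM Flipper-TR at 37 °C.
2. Set aside two portions as a positive control, one in full-strength PBS (about 274 mOsm) and one in half-strength PBS (about 137 mOsm). Catch the second while it is still swollen, ideally making up each fixative in the matching buffer.
3. Have fixative ready beside your apparatus. Fix one aliquot without stimulation, one within about a minute of it, and one after resting. Try a ten-minute rest first, then sample other times to suit your cells.
4. Treat all five tubes alike, with 4% paraformaldehyde at room temperature for 15 minutes, followed by two rinses.
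5. Let the cells sink onto poly-L-lysine-coated coverslips and focus on their equators. Keep the wait between fixing and imaging uniform.
6. Model each membrane decay as I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), and take whichever lifetime contributes more photons, generally the longer. Shifts may be only tenths of a nanosecond, and the maps may reveal stronger local patches.
7. Verify that swollen cells exceed isotonic cells and that rested cells move back toward untreated ones. Without osmotic separation, a flat result tells you nothing, so shorten the delay or find a way to image live.

Validation is limited to one cell line, so run those controls on yours. Report changes relative to equally fixed samples, remembering that lipid composition also influences lifetime and that live calibrations cannot give you absolute tension here.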